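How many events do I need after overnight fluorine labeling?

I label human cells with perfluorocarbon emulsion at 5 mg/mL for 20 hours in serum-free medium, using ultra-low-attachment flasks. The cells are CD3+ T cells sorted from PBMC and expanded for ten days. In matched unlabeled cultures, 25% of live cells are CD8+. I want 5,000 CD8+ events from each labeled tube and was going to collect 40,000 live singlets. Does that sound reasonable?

Most people would divide the target by the unlabeled frequency and add a modest margin, and that works here. You need 5,000 / 0.25 = 20,000 live singlets, so 40,000 gives you a twofold cushion.

That calculation becomes unreliable when you count monocytes in PBMC labeled overnight with this kind of emulsion. Their measured frequency can drop around tenfold with no warning from viability, possibly because they stick to the flask or lose surface CD14. Your flask contains sorted, expanded T cells, and your gate does not depend on monocytes. Lymphocyte frequencies tend to shift only modestly, so there is no reason to borrow the much larger monocyte allowance.

To decide how much to stain, divide your event goal by viability and by the fraction remaining after washes and gating. If those are 0.90 and 0.50, you need about 89,000 cells, so 100,000 or more per tube will do. Run your unlabeled control alongside as usual, confirm that the CD8 gate reaches 5,000, and go ahead with your settings.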